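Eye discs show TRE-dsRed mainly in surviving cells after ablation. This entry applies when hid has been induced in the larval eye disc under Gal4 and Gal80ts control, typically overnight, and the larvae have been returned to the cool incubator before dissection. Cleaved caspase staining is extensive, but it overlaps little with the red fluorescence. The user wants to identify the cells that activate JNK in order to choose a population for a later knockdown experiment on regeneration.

The likely cause is the induction and dissection schedule. A transcriptional reporter becomes visible hours after caspases activate, and it is depleted in cells well advanced in apoptosis, probably by the death process itself. Long induction can therefore erase the evidence from dying cells, whereas dissecting too soon catches them before they have made it. Do not choose a knockdown target until you have sampled between these stages.

1. Rear larvae at 18 °C, and include UAS-GFP to mark the driver domain. The GFP will last through recovery.
2. Reduce the time at 30 °C, beginning with about 6 h. This is the main correction, and weaker ablation is an acceptable price.
3. Return the larvae to 18 °C, and fix groups after 0, 6, 12 and 24 h. Expect TRE-dsRed to be faint at first, strongest at roughly 6 h, and largely gone after a day.
4. Put larvae lacking hid through the same shifts. Stain all groups for cleaved caspase, and image them with identical settings.
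5. If caspase is active but dsRed matches the control, increase recovery before increasing the pulse.
6. If death is still extensive and only survivors fluoresce, shorten the pulse again before deciding that dying cells lack JNK activity.
7. Adopt the schedule that shows the reporter most clearly in dying cells.
8. Record GFP and caspase status separately for reporter-positive cells. A survivor within the GFP domain may be reacting to its own Hid, so it is not proof of signaling from dying neighbors.

The suggested times have only qualitative support, and the contributions of pulse length, cooling and total elapsed time have not been separated. Let your own time course decide. Direct readouts such as phospho-JNK may need different timing, and this loss of reporter is not expected when p35 keeps the cells alive.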